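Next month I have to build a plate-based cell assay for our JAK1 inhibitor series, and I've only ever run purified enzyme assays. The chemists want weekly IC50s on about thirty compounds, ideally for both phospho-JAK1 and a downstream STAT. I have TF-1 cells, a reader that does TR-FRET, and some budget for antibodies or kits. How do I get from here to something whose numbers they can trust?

I would build the weekly assay around a phospho-STAT TR-FRET kit and leave phospho-JAK1 to occasional blots. It is hard to detect, and ATP-competitive inhibitors can paradoxically increase it, making IC50s misleading. Use IL-6 with phospho-STAT3 Tyr705 for JAK1, and GM-CSF with phospho-STAT5 as a JAK2 counterscreen. If the IL-6 window is poor, try IL-4 with phospho-STAT6.

Grow the TF-1 cells in RPMI with 10% serum and 2 ng/ml GM-CSF, test for mycoplasma, and freeze a large bank so passage number stays consistent. Wash out GM-CSF the night before each assay to lower background. Spend the first two weeks testing cell number (25,000 to 100,000 per well), cytokine dose (0.1 to 100 ng/ml) and stimulation time (10 to 30 minutes). Fix the cytokine near its EC80, since IC50s shift with stimulus strength, and dilute a lysate to confirm that the signal is linear.

For routine runs, preincubate compounds for an hour, stimulate, lyse without washing, and detect in white 384-well plates. Use ten threefold dilutions from 10 µM in duplicate, at a constant 0.1 to 0.3% DMSO. Thirty compounds fit on two or three plates, each with unstimulated and stimulated controls and a reference curve such as upadacitinib. Add cytokine and lysis buffer in the same order and at the same pace. Price about 800 wells per readout per week, and if that is too much, run single wells on the counterscreen.

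Before reporting, aim for Z′ above 0.5 on three separate days, check for edge effects, and test about twenty compounds twice, expecting agreement within two to threefold. Fit four-parameter curves to the normalised emission ratios, and reject plates whose reference drifts more than threefold.

Warn the chemists that cellular IC50s are often tenfold or more above enzyme values. Rerunning the enzyme assay at 1 mM ATP helps separate ATP competition from poor permeability or serum binding.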